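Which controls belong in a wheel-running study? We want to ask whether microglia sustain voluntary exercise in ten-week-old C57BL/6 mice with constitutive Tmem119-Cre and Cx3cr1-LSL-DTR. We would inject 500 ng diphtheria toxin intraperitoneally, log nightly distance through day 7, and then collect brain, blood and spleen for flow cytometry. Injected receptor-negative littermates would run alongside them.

You need an early look at the lungs and a second dose. Besides reducing microglia, 500 ng depletes lung interstitial macrophages and some lung monocytes in this cross. Your tissue list would miss that, and your littermates lose none of these cells, so they cannot tell you which loss matters.

Add runners given 50 ng, with their own injected littermates. That dose removes interstitial macrophages and leaves microglia. How well it serves as a control is unsettled, but I would start there.

In separate animals, count lung CD11b-positive, CD64-positive cells at 24 hours, keeping CD11c-high alveolar macrophages and CD64-negative monocytes apart. By day 7 the low-dose lungs will have refilled. Check microglia on days 3 and 7 at both doses.

If running drops at 50 ng only in receptor-bearing mice, the drop does not require microglial loss, though its source need not be the lung. If it drops only at 500 ng, lost monocytes or a deeper or longer lung deficit remain candidates. Plan on lung loss and run all four groups.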